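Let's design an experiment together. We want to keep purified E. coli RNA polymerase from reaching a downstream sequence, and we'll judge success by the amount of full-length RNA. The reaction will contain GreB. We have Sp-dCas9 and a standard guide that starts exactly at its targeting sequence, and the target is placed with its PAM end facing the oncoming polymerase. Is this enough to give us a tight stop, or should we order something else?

It is enough, and the direction of approach tells you why. Guide design needs extra care when polymerase arrives at the end far from the PAM. From there, an ordinary guide leaks considerably, GreB makes the leak worse by restarting stalled enzyme, and six unpaired bases on the guide's 5′ end weaken the block in reactions without GreB. That is the setting in which you would strip off padding and consider an inverted repeat.

Now look at our template. Polymerase runs into the PAM-proximal face. An ordinary guide stops it almost completely from that side, even with GreB in the tube.

So we proceed in the usual way. We load dCas9 with the guide, let it saturate the target, and run a single round of transcription. Beside it we run a reaction without dCas9, with the same GreB concentration and the same timing. We divide the full-length yield with dCas9 by the yield without it and expect a number close to zero. If it isn't, we check binding first. Use the standard guide we already have.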